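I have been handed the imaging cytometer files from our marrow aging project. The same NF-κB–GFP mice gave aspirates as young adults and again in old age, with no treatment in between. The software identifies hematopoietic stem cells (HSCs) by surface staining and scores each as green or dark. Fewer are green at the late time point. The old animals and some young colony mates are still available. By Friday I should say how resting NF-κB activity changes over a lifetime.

Writing "activity declines" could get the direction backward. Weak, persistent signaling might never turn a cell visibly green, and strongly activated old HSCs might differentiate, so the software stops counting them. Having pictures fixes neither problem.

My answer has to come from endogenous readouts in fresh young and old marrow. I need phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells, plus Il6 mRNA and surface IL-6R and TLR4 in HSCs.

Then I can make sense of the images. I will score multipotent progenitors separately, since a shortage confined to old HSCs would fit selective exit. To check that the reporter still works, I will culture LSK cells for eight hours with and without LPS plus Pam3CSK4. I will also replate colonies from green and dark HSCs at both ages.

Higher endogenous readouts, intact induction and a greater replating disadvantage in old green cells would support loss of activated HSCs. That explanation rests on one reporter line and needs fate tracing. On Friday, I will report a decline only if the endogenous readouts fall too.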